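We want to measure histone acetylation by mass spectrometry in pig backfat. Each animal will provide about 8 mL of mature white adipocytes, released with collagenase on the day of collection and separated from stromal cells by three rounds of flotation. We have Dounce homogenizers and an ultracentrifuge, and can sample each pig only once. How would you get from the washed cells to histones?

Histones from stromal cells would be most people's first worry, but repeated flotation is the right answer to that. The harder matter is that you have a little target inside a great deal of unwanted bulk, which invites a preliminary enrichment. Such steps take their own toll on the target, and gain you little if the bulk would separate during extraction anyway.

For you, the bulk is oil and the tempting enrichment is nuclear isolation. With human subcutaneous adipocytes, omitting it can give two to three times as much protein, in an extract that is still about 60–70% histone. The evidence is narrow and the loss unexplained, so for pigs this is only a suspicion. Still, your cells are similarly filled with fat, and starting with nuclei could leave too little to measure the rarer acetylated peptides.

My first choice would be to homogenize whole cells in acid and remove the oil afterwards. Try one packed-cell volume of 0.33 M sulfuric acid, with five Dounce strokes. After 10 minutes at 250 × g, discard only the oil. Mix the pellet and aqueous phase, rotate for 2 hours, and spin for an hour at 100,000 × g, both at 4°C. Precipitate the supernatant with 25% trichloroacetic acid.

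Before sampling the study animals, divide a spare batch between this method and a nuclear preparation. Blot both extracts for H3 and H2B beside whole cells, loading equal cell equivalents. If pig cells behave like human ones, the direct extract should come closer to the whole-cell signal, and you should use it throughout.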